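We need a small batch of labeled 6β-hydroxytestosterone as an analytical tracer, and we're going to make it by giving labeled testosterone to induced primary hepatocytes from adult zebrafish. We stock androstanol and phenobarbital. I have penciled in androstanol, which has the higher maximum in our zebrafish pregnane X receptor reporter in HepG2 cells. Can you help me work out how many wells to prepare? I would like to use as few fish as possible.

Settle the inducer before counting wells, because androstanol could cost you about twice as many cells. Although phenobarbital peaks lower in the reporter, its maximal testosterone 6β-hydroxylation in hepatocytes is roughly twofold higher. Use the reporter only to locate the concentration ranges.

Start with a pilot in 24-well plates, at 500,000 cells per well on Matrigel (1:47) and 26°C. Run phenobarbital through its midpoint of about 0.9 mM and on to about 3 mM. Run androstanol on either side of 20 μM and on to about 200 μM. Include vehicle and viability controls. After 48 hours, incubate with testosterone at the concentration and for the time you intend for production, and measure the product recovered per well.

Take the healthy condition with the greatest yield, which you should expect to be phenobarbital near the top of its range. Divide the amount of tracer you need by that yield per well, round up, and induce that many wells in the same way.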